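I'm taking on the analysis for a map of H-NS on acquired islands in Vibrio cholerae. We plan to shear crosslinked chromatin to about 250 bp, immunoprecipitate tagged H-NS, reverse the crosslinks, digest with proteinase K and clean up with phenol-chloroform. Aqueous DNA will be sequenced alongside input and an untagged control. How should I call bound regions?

We'll keep one layer and discard the others, which skews a sample if different targets favour different layers. That recalls IPOD-HR, which collects protein-DNA complexes at the interphase. There, this species' AT-rich H-NS regions often read negative, probably because their complexes go elsewhere, so both signs need calling and troughs need confirming before polymerase subtraction.

Sorting by bound protein, however, requires protein still to be attached during extraction. Ours will already be unlinked and digested, and bare DNA enters the aqueous phase whatever once covered it. Binding will show as enrichment by the antibody. I'll call ordinary broad positive peaks against input, compare with the untagged control, and overlay the islands.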